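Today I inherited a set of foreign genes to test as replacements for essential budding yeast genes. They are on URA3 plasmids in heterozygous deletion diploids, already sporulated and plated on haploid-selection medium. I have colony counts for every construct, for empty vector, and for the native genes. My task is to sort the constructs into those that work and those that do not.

Real rescue can look like empty vector on these plates, perhaps a third of the time. Partial rescue gets missed, and sometimes native-gene rescue does too. So I will dissect tetrads for every negative, with both controls, until about fifteen wild-type spores carry the plasmid. After a week on nonselective medium, recurring small or third survivors count as rescue if they carry the deletion, grow without uracil, and die on 5-FOA. The evidence is limited and labs disagree, so I will check how many of my own calls dissection overturns.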